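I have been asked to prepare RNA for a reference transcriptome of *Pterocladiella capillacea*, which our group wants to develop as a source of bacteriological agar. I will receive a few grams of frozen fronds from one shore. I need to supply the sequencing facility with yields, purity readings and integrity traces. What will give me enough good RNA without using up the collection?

My instinct is CTAB with lithium chloride, given the polysaccharide. But in *Gelidium vagum* and *Gracilariopsis longissima*, that choice forfeits around three quarters of the RNA or more, and integrity suffers too. Phenol-free guanidine lysis with a silica column works better in both. My alga also makes agar, so that is my leading candidate, though I cannot assume it behaves alike.

Agar might swell and hold RNA in CTAB buffer. Or these reds might carry less column-fouling material than browns, making quick RNase inactivation and avoidance of precipitation losses more important. Both ideas are unproven.

I will grind one batch frozen and weigh out six equal portions of 150–200 mg. Three will go through our CTAB protocol. For the other three, I will do the following.

1. I will add 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA, and vortex for one minute.
2. I will clear the lysate at 15,000 × g for five minutes.
3. I will combine the supernatant with an equal volume of absolute ethanol and apply it to a silica RNA column.
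4. I will wash with 400 µL of 3 M sodium acetate once, then with 500 µL of 70% ethanol twice.
5. I will spin the column dry and elute with 20 µL of water.

All six get DNase. To pass, an extract needs more than 1 µg of clean RNA and a 28S/18S ratio of at least 1.0. That will tell me what works on these fronds without telling me the mechanism.

If neither route passes, I will try the specialist PowerPlant kit or a different CTAB recipe. If just one passes, I will adopt it. If both pass, I will take the consistently more intact, or the easier if they tie. I will make up the guanidine buffer first.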